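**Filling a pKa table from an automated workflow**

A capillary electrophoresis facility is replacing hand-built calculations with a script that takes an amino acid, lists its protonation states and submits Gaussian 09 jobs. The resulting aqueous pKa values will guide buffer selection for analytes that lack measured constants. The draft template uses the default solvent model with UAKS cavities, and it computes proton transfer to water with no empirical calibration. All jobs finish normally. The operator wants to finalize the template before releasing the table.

A table released now could list pKa values about two units too high, making analytes seem more protonated than they are. Electron density escapes the cavity, especially in anions and zwitterions, and continuum models handle it differently. Here the default, IEF-PCM, tends to overestimate.

**Remedy.** Change the template to D-PCM with explicit escaped-charge compensation. Expect a root-mean-square error roughly 0.5–1 unit smaller, apparently because upward bias is removed.

1. Optimize the lowest conformer of each protonation state in solution and obtain thermal corrections there. IEF-PCM/6-31+G* is fine for this stage.
2. Run single points using `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`.
3. Have the script append `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` as additional PCM input.
4. Reject any output that lacks the compensation or the cavitation, dispersion and repulsion terms. This check matters most, because uncompensated D-PCM loses the advantage.
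5. Send water and hydronium through the same workflow. Inserting experimental solvation energies may spoil error cancellation.
6. Add the thermal corrections and form ΔG for HA + H2O → A⁻ + H3O⁺ in kcal/mol, at 298 K with every species at 1 M. Then pKa = ΔG/1.364 − 1.74.
7. Test water autoionization with pKw = ΔG/1.364 − 3.48. A correct setup should give about 15–16, although experiment gives 14.
8. Run known amino acids and sort the signed errors by group to distinguish offset from scatter.

**Cautions.** Lock the cavity and basis settings. A tighter van der Waals cavity can shift results by many units, and a larger basis usually makes them worse. Allow for errors of about one unit for backbone carboxyls, two for amino groups and three for side chains, with arginine and tyrosine side chains often high.

Support for this choice is limited to amino acids, so compare variants on known analogues before accepting other analytes. If you later fit an offset, IEF-PCM may do equally well or better.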